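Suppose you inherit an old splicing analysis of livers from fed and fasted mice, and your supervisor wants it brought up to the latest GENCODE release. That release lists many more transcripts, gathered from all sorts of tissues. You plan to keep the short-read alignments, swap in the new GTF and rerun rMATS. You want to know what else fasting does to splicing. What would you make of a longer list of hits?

Don't celebrate yet. Give rMATS unexpressed isoforms and it can return many more hits, some real and some with structures your sample lacks. A tiny P value won't separate them. How badly would liver suffer? Perhaps only a little, so find out. Run the full release alongside a version restricted to isoforms expressed in fed or fasted mice. Match by coordinates, take about twenty hits unique to the full release, and look for split reads at every defining junction. If they hold up, keep your update. If many don't, move to EventPointer BAM, which makes fewer false calls with such annotations.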